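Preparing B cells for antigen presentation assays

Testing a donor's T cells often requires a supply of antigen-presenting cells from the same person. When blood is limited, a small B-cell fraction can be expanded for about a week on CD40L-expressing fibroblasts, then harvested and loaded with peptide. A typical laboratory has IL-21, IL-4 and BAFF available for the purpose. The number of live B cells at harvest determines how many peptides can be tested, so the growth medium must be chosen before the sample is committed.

Begin with about 10 ng/mL IL-21 as the sole cytokine, on feeders that do not secrete IL-4. Although IL-4 is known as a survival factor, as little as 1 ng/mL can lower viability and yield when combined with CD40L and IL-21. Strongly expressing feeders deepen that loss, whereas expression level has little effect on viability without IL-4. BAFF contributes little.

Supply enough feeders, starting near 4,000 per 1,000 B cells in a 96-well plate. Feeder number and CD40L per cell are separate variables. If the application proves to require IL-4, use plentiful feeders with low expression.

These recommendations rest on few feeder clones, apply without B-cell receptor stimulation, and concern growth alone. To check them locally, culture cells from several donors on each available feeder line, both with and without IL-4, in replicate wells. The zero dose is essential, because a titration containing only positive doses can conceal a cost shared by all of them. Compare absolute live counts and viability at harvest, and test peptide presentation separately.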